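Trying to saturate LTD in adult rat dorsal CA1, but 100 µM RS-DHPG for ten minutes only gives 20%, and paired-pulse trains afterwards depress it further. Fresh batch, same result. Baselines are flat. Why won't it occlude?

Most likely the concentration is too low to saturate. A 20% depression is typical, but in adult dorsal CA1, 100 µM RS-DHPG gives only about half-maximal LTD, leaving room for trains to add more. I'd check these in order:

1. Try about 1 mM RS-DHPG for ten minutes, checking the pH. The plateau may vary between preparations, so confirm that 3 mM gives similar LTD in separate slices and that a second application adds nothing. Selectivity is uncertain at these doses, so check that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression.
2. Include 50 µM D-AP5 throughout, if you haven't, because paired-pulse trains can also recruit NMDA receptor LTD.
3. Give trains to naive slices in AP5 plus 100 µM LY367385 and 10 µM MPEP. Surviving LTD suggests another route, such as M1 receptors, which you can test with atropine.

Renormalise to the ten minutes before the trains and compare with time-matched slices without DHPG. If depression persists, reverse the order, saturating with trains first. Partial occlusion may be the real result.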